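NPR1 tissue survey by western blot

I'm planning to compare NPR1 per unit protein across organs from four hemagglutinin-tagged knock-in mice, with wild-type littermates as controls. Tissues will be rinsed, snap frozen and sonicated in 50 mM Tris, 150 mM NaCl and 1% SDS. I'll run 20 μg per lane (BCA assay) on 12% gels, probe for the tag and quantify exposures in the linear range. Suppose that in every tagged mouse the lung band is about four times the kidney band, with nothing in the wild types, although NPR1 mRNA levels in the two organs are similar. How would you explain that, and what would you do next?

The blank wild-type lanes tell me the band is tagged NPR1, so if the ranking were wrong, I would look to sample preparation. Could loading be unequal? BCA tolerates 1% SDS, and differences between tissues might cause errors of roughly tens of percent, nowhere near fourfold. Residual blood in lung would dilute its receptor signal, if anything.

Could kidney lose receptor during extraction? It is rich in proteases, and no inhibitors are listed, but three quarters of the receptor would have to vanish consistently in every mouse. Snap freezing and direct sonication in SDS make that unlikely.

Similar mRNA levels need not give similar protein levels, because translation and turnover differ between cell types. The denominators differ too, since kidney protein is dominated by mitochondria-rich tubules, whereas lung is rich in NPR1-bearing endothelium.

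I would conclude that lung really has about four times as much NPR1 per unit protein, though the blot cannot say why. Next I would confirm the ratio with a lung dilution series and total protein stain, using promptly heated lysates with inhibitors. Then I would stain sections for HA to locate the receptor and measure ANP-stimulated guanylyl cyclase activity to see whether function follows abundance.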